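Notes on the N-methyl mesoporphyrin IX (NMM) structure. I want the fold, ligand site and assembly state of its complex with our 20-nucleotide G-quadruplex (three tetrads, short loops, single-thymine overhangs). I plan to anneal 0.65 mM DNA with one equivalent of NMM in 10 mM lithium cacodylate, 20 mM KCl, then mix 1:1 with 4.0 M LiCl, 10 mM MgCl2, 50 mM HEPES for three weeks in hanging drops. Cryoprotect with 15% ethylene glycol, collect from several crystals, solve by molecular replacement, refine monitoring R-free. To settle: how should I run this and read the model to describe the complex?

Reading assembly from crystal contacts is a method developed on proteins, where a large, complementary interface usually distinguishes a real partner from a packing neighbour. A quadruplex lacks that distinction. Its flat terminal tetrads stack readily, so a lattice contact can look just like a solution dimer. Your drops start at roughly 0.3 mM DNA and approach 4 M LiCl, which screens phosphate repulsion. Thymine overhangs discourage stacking in dilute solution but can swing aside in a crystal. Neither R-free nor additional crystals will reveal this.

Lithium could conceivably alter the fold, but it competes poorly for channel potassium, and both short loops and NMM favour the parallel form.

Run the crystallography as planned, search with a single quadruplex stripped of loops and ligand, place NMM from difference density, and inspect the symmetry mates. I expect parallel quadruplexes stacked 5′ to 5′, with NMM on the outer 3′ tetrads. Report the fold and observed site, noting that packing may hide another site, but call any dimer crystallographic. In dilute solution a monomer is likelier. Establish assembly by analytical ultracentrifugation in your annealing buffer at several concentrations, with and without NMM, distinguishing roughly 7 from 14 kDa for the complex.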